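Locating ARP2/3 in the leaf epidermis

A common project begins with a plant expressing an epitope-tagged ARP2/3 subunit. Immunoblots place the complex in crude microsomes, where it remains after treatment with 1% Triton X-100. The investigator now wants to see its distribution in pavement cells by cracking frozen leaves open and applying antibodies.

Crosslink the complex with MBS, an amine-to-thiol reagent, before and during aldehyde fixation. ARP2/3 that resists detergent in microsomes can still wash out of conventionally fixed cells, presumably because aldehydes anchor it too slowly or incompletely. Once secured, it tolerates dilute Triton. Saponin is an untested substitute for crosslinking.

Work at room temperature in PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) containing 0.05% Triton. Dilute MBS from dry DMSO just before use, and exclude Tris, glycine and thiols from the fixatives.

1. Incubate tissue for 20 minutes with 400 µM MBS.
2. Fix for one hour with 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.
3. Wash twice, blot, freeze in liquid nitrogen and shatter.
4. Transfer to PBS with 0.1% Triton for one hour.
5. Wash in PBS with 0.05% Triton and 50 mM glycine, then apply antibody in that buffer overnight at 4°C.

Evidence for MBS is qualitative, so image samples with and without it, plus untagged plants, at identical settings. Co-stain actin to confirm antibody entry.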